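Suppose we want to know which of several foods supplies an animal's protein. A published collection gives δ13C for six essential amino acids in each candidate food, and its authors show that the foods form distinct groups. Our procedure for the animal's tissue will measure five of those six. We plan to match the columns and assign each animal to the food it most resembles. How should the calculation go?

Animals take essential amino acids from food with little change in δ13C. Write each value as x(i) = b + p(i), where b is a baseline common to the sample and p(i) is the producer's pattern. Subtracting the sample's mean over k amino acids cancels b:

c(i) = x(i) − (sum of x)/k.

These centred values sum to zero, so six amino acids give five independent contrasts, and five give four. The published separation could draw on a contrast you no longer have, yet a classifier will return labels regardless.

The loss depends on which amino acid goes. In one phytoplankton library, the groups stay apart without lysine, but diatoms and prasinophytes overlap without isoleucine, which perhaps holds a difference the others lack.

So fit linear discriminant analysis to your references twice, centred first over six and then over your five. Compare cross-validated errors for each pair of foods you need, since overall accuracy can conceal one confused pair. If those pairs stay distinct, assign the animals on five. Otherwise, obtain the sixth, or compare centred amino acids between animal groups without naming foods.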